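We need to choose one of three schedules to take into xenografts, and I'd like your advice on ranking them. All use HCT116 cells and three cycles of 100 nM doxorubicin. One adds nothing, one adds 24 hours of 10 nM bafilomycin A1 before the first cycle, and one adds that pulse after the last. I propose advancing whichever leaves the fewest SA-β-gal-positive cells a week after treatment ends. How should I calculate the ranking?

First establish what you are ranking, because the final-pulse schedule could win just by losing its color. That regimen leaves almost no staining a week after washout, yet large, polyploid cells persist. The cultures regrow after a delay and can form tumors in immunodeficient mice. The effect of pulsing beforehand is less clear, so examine that arm too.

For every schedule, collect cell counts, EdU labeling and SA-β-gal staining at the final washout and seven days later. Add propidium iodide flow cytometry to track polyploid cells, without treating their fraction as a senescence count.

If large, EdU-negative cells lose staining only with bafilomycin, try an enlarged, p21-positive, EdU-negative score in all arms, calibrated on untreated cells. It is a reasonable substitute whose accuracy remains to be shown. Divide each schedule's count per well by the doxorubicin-only count, and continue growth measurements long enough to catch late recovery.

Retain SA-β-gal if arrested cells stain throughout. If they persist unstained, exclude it from the ranking and choose on remaining arrested cells and long-term regrowth.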